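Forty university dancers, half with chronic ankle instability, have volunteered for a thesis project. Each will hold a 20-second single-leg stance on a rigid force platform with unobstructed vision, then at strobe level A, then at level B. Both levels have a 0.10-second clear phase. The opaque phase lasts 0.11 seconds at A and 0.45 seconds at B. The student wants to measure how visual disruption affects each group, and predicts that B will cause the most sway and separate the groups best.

**1. What changes between A and B, and what should the student predict?**

Two quantities change together. Occluded fraction equals opaque / (clear + opaque), which rises from 52% to 82%. Flicker frequency equals 1 / (clear + opaque), which falls from 4.8 to 1.8 Hz. B is therefore not simply more of A, and she should analyze the levels as categories.

Healthy dancers will probably show sway velocities around one and a half times baseline at both levels, because the response tends to flatten by about 50% occlusion. Dancers with unstable ankles may sway as much or more at A, making A the likelier level to separate the groups. Fast flicker might be destabilizing in itself, or people might keep relying on vision until it becomes plainly unreliable. Both explanations are untested, and the reversal itself is tentative. She should not extend these predictions to milder occlusion, jump landings or other populations.

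**2. How should she change the data collection?**

Half of each group should start with B, since otherwise practice could pass for an easier setting. If she needs a ladder of difficulty, she should first pilot several levels with eyes-open and eyes-closed reference trials. Increasingly soft foam grades difficulty more dependably, although isolating the visual effect then requires every level on every surface. To learn whether flicker or occlusion is responsible, she must adjust them independently or dim the lenses without flicker.

**3. How should she decide whether either level was harder?**

She should prespecify total or mediolateral center-of-pressure velocity, as area and anteroposterior velocity may not reveal the difference. For each dancer, she computes 100 × (condition − baseline) / baseline, then runs a two-sided test of the group-by-level interaction before averaging across levels. She also compares raw velocities within each group, looks for order effects and counts failed attempts, since retries add practice and fatigue mainly among impaired dancers. A level earns the name "high" only if these checks show that it was harder.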